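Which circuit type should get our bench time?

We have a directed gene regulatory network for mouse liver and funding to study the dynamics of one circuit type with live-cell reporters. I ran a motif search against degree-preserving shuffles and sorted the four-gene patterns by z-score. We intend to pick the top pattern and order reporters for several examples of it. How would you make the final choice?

Repeat the search with at least four fresh seeds before ordering anything, and shortlist only patterns that stand out every time. Shuffling by edge switches produces a series of related networks. A run that explores too little tends to underestimate random variation, so your winner could owe its place to that particular run.

Keep each shuffle's counts and compare histograms, averages and standard deviations between seeds. If they don't match, add switches both before sampling and between samples. A pattern that never settles has no dependable significance to justify the expense.

Then find out what you sorted. Many tools score a pattern's proportion among connected subgraphs of its size. If your rationale is that liver has extra copies of the circuit, score raw counts, since the verdict can reverse.

Judge the survivors by fold enrichment and Bonferroni-corrected empirical p-values, starting from (b + 1)/(N + 1), with b of N shuffles equaling or beating your value. Correlate their counts across shuffles as well. Patterns that track each other closely may be one finding, so choose whichever is easiest to image.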